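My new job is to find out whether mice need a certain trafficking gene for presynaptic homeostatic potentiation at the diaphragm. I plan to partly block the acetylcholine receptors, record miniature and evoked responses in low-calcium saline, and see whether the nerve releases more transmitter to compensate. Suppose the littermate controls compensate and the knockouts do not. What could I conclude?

My first instinct would be to call the gene required. But at the fly larval neuromuscular junction, a mutant with no compensation at 0.3–0.5 mM calcium can compensate fully at 1.5 mM. Potentiation is still induced there, but its expression has become calcium-sensitive. That is a fly result, so for mice I take it as a reason to check. I will record both genotypes, with and without blocker, at low and physiological calcium, keeping magnesium and recording method fixed. I will write "required" only if the knockouts fail at both levels while their littermates compensate.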